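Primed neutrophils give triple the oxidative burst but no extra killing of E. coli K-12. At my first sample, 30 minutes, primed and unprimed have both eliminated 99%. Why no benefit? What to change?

You are most likely sampling after the race is over. K-12 is easy to kill, and at 99% in both groups, faster killing would be invisible. The unprimed burst may also be more than enough.

1. Sample earlier. Try 0, 2, 5, 10, 15 and 30 minutes, stopping each in ice-cold buffer. Compare log colony counts, since 99% and 99.9% look alike as percentages.
2. Check that the neutrophils are responsible. If you use serum, complement alone can kill K-12 this fast. Run a matched serum-only tube, and switch to C6-depleted or C7-depleted serum if it kills.
3. Raise the challenge. Test 1, 10 and 30 bacteria per neutrophil, aiming for 30 to 70% killing by unprimed cells.
4. Test whether oxidants matter. Pretreat with about 10 µM DPI. If killing is unchanged at early times, a bigger burst is unlikely to help.

Start with one short time course at two ratios, including the serum-only and DPI controls. Lyse the cells in water at pH 11 and vortex well before plating, since poor lysis and clumping exaggerate killing.

If the curves still overlap, move to Staphylococcus aureus, containment permitting, because its killing depends more on oxidants. And if you measured the burst with fMLP, repeat that with bacteria, as priming may boost that response much less.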